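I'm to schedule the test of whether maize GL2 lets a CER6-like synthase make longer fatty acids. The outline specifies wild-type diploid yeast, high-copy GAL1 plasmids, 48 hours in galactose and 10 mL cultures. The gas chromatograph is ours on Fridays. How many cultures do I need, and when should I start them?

Before counting flasks, I notice that every one would be grown identically, though we're asking for the most this system can do. Replicates measure scatter. If the conditions hold an activity back, they hold it back in every repeat.

Here the shared condition is galactose induction, under which maize pairs make about twice as much very long chain material but nothing past yeast's own 28:0. I could end up with tight error bars supporting the false claim that GL2 affects only quantity.

Whether extension shows depends on the regime. With the constitutive GPD promoter, glucose and 72 hours, such pairs reach 30:0. The reason is unknown, so I'll change all three, and recloning goes first on the calendar. Then triplicates of the pair, each single gene and empty vector make twelve cultures, grown at 30°C from Monday to Thursday for Friday's run. I'll book another twelve in a second wild-type diploid, and mark any ceiling as provisional.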